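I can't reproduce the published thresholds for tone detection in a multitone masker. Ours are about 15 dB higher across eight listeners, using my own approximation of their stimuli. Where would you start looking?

Start with your approximation of the masker, since small differences there can easily cost 15 dB.

- Compare the protected band, frequency range, number of tones and linear versus logarithmic spacing. More tones near the target usually means more masking. With only a few random tones, a narrower range around the target could explain the whole gap by making it harder to pick out, so try their exact range.
- Check whether frequencies are redrawn per burst, interval or trial, and match any onset delay or target cue.
- Confirm whether levels are per tone or overall. For 30 tones, that alone is 15 dB.
- Compare training, as published listeners often have hours of practice with feedback.

The quickest check is to measure the target in quiet and in broadband noise. Elevated thresholds there suggest calibration or procedure, while normal ones point to the masker or practice. If the gap survives, ask the authors for their code and individual data, since listeners can differ by tens of decibels.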